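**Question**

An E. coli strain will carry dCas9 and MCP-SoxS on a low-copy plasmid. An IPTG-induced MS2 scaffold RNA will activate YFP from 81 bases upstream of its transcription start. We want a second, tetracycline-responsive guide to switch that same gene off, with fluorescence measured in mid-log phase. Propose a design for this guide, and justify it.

**Model answer**

The two inputs are meant to be independent, but both rely on a single carrier. Where that is so, a modest amount of one occupant can exclude another. For example, a second drug can unexpectedly slow export of the first through the transporter OCT1, possibly by blocking it from inside.

Here the carrier is dCas9 and the intruder is the repressing guide. YFP could stay low even in the intended on state, making the activator appear defective.

A plain sgRNA is therefore risky. It can suppress activation without a target, probably by outcompeting scaffold RNA. When both regulate one gene, activation can nearly vanish before the sgRNA is induced, probably through leak.

I would give both guides the same MS2 scaffold and aim the second downstream of the promoter, where it represses despite recruiting SoxS. I would use a tight promoter and moderate expression. As published experience is mixed, I would test all four induction states, then repeat with a reporter lacking the repression site. Inducing the second guide should then leave YFP unchanged.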